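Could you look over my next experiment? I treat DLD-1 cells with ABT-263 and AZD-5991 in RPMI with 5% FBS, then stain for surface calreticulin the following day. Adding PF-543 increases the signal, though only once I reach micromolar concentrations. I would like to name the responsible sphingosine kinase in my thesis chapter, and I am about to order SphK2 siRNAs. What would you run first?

Test in delipidated serum first. Your FBS supplies sphingosine-1-phosphate (S1P), which may replace what inhibited SphK1 stops making, so needing micromolar drug does not implicate SphK2.

Rinse the cells and titrate PF-543 in 5% delipidated and ordinary FBS side by side, keeping the mimetics submaximal. Within each medium, divide the combination's signal by the mimetics-only signal. Enhancement at 100 nM in delipidated serum supports SphK1 inhibition being sufficient there.

This masking explanation is unproven, so check whether restoring albumin-bound S1P to your usual medium's level suppresses the effect.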